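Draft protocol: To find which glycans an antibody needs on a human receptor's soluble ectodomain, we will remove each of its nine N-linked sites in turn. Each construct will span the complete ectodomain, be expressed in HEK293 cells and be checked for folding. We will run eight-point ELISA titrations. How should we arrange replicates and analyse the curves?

Comments: Mapping with engineered constructs raises the question of whether they represent the antigen. Cutting a protein up can hide or introduce binding, possibly by changing exposure or glycan processing. On spike, an antibody can miss S1 yet bind a domain within it, so every domain needs testing, and fragment knockouts need confirming in intact protein.

That problem requires a fragment, and you have none. Your mutations are already in the antigen you are asking about, so analyse them directly.

1. Titrate all nine mutants in duplicate, with wild type on every plate.
2. Repeat with three independent preparations.
3. Divide each area under the curve by the same plate's wild-type area.
4. Report reproducible decreases as candidate contacts, and increases as possible relief of shielding.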